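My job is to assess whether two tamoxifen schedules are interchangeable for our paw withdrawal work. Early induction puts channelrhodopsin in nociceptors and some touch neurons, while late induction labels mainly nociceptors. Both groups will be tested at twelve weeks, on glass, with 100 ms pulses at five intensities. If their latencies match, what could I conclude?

The match would rest on one kind of onset. Sudden stimulation makes cells fire together, and may hide differences between populations that gradual stimulation exposes.

Early induction adds touch fibers, which might inhibit nociceptive signaling as light builds. That untested idea could explain why pan-sensory mice resemble nociceptor-targeted mice under pulses but become erratic under ramps. My groups may or may not do likewise. I could conclude only that they match under pulses, and calling them interchangeable might merge two different phenotypes.

I need to vary the light's time course too. I'll add at least seven 15 s linear ramps per mouse, counterbalanced with pulses, using one maximum that makes the faster group withdraw in about 1–2 s. Before accepting either schedule as a substitute, I'll compare the groups on each mouse's median latency and on its SD divided by its mean.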